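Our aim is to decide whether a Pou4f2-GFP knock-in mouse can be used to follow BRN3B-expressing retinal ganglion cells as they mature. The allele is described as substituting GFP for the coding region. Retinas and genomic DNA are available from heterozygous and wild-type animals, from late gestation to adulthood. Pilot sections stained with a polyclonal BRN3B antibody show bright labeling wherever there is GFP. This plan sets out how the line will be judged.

The decisive step is to find out what protein the allele really encodes. We will sequence a genomic amplicon spanning the 5′ untranslated region and GFP, translate it, and look for residues shared with the antibody's immunogen. Even a short leftover stretch of BRN3B could produce the pilot images wherever GFP happened to be expressed.

Alongside this, single optical sections of both genotypes will show whether staining stays nuclear or spreads with GFP into cytoplasm and axons. High-gain images will capture faint native signal. Should sequencing reveal a fusion, we will test antibody binding in transfected cells against a GFP-only control.

Binding will disqualify the pilot overlap. We will then pair the ganglion cell marker RBPMS with BRN3B in wild types and with GFP in heterozygotes of the same age. Each double-positive count will be divided by the BRN3B or GFP total to give composition, and by the RBPMS total to give coverage. A useful reporter should match both fractions and follow their changes during maturation. Claims about individual cells will require an antibody against a region missing from the fusion.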